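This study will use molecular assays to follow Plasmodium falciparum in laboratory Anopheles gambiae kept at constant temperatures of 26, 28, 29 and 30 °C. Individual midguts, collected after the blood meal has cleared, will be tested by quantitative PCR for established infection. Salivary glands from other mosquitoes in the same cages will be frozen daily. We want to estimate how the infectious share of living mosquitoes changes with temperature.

The primary analysis will estimate conversion, the probability that an established midgut infection ever yields gland sporozoites. Midgut PCR alone cannot supply this, because heat can stop infections after oocysts form. Conversion is almost complete at moderate temperatures but drops sharply beyond 28 °C, to around 15% at 30 °C.

We will therefore assay 10–60 sets of glands per day and temperature until positivity plateaus, sampling most heavily in the hottest groups. Microscopy on a subset will confirm that PCR positives reflect oocysts and sporozoites.

At each temperature, we will jointly fit midgut positives as binomial with probability O and gland positives as binomial with probability O × C × F(t). O represents establishment, C conversion, and F(t) the share of successful infections completed by day t. Each will have its own temperature response, so failure is not mistaken for slowness.

We will check C against the gland plateau divided by midgut prevalence. Because evidence at 30 °C is limited, we will repeat that condition across independent feeds. Mortality will be analysed separately, and we will not infer transmission per bite.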